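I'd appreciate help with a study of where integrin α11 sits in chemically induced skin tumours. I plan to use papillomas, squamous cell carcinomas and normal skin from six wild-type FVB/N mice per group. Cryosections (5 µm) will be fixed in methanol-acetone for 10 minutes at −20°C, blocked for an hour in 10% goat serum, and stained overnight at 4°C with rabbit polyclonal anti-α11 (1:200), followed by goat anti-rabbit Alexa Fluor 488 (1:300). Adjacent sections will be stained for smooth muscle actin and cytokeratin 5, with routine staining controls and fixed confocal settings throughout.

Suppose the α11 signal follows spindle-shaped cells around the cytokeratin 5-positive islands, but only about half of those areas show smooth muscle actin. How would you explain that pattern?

Your green channel reports bound rabbit antibody plus any autofluorescence, and stromal collagen can look like spindle-shaped streaks. If α11 were absent, though, autofluorescence or secondary binding would persist in your negative controls, so cell-shaped staining clearly above those is unlikely to be either. Polyclonal cross-reactivity would escape those controls, and knockout tissue or Itga11 in situ hybridisation would test it. Still, the location is just what you would expect for this fibroblast collagen receptor, so cross-reactivity is the less likely explanation.

Adjacent sections also sample slightly different cells. A 5 µm offset can spoil individual matches, but it is unlikely to remove actin from half of the stromal areas, especially if vessel walls stain well nearby.

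The likeliest explanation is fibroblast heterogeneity. Integrin α11 marks tumour-associated fibroblasts around the epithelial islands, and only some have adopted the contractile, smooth muscle actin-rich myofibroblast state. The two proteins need not be expressed together, and the remainder may be less contractile, matrix-producing fibroblasts, although staining cannot distinguish separate lineages from changing states. Co-staining one section for α11, smooth muscle actin and PDGFRα or PDGFRβ, with CD31 to identify vessels, would establish the overlap cell by cell.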